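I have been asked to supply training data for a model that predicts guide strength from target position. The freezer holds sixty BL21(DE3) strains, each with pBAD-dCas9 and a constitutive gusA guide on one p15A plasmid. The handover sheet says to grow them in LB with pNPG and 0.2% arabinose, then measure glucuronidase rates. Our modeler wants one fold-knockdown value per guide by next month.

The model can only learn differences that my assay resolves, so I need a high unrepressed signal. That makes the arabinose a problem. At 0.2%, it holds GusA down regardless of the guide, probably by catabolite repression. Against a sugar-free control, everything would look potent. Against a matched control, I would be dividing one near-background rate by another and handing over noise.

My default will therefore be no arabinose. Basal pBAD expression can provide enough dCas9 for about 100-fold repression.

First I'll grow a no-guide strain and a few likely winners for three hours at 37°C in selective LB with 1 mM pNPG, alongside a no-guide culture lacking pNPG. I'll wash and permeabilize the cells, then measure rates normalized to OD600. I want roughly 100-fold induction in the control, with good guides pulling activity back toward baseline.

If that holds, I'll run all sixty and report induced control activity divided by each guide's activity. If nothing represses well, I'll raise arabinose from a trace, rejecting any dose that lowers the control.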